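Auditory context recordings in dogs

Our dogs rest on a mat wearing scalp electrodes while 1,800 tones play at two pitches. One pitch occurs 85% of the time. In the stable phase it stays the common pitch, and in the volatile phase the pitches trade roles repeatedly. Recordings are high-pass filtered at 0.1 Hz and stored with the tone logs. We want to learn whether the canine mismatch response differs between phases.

1. Label a pitch change as a deviant whenever at least two identical tones precede it. The customary five would discard nearly half of these trials, leaving about 60 per phase before movement losses. That can show a clear mismatch yet miss the phase difference, which is smaller and about twice as noisy.
2. Use the third tone of each run as the standard, so that both types have the same minimum history and similar counts.
3. Count each dog's clean standards and deviants in both phases. With single-trial noise σ, the interaction's standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄). Our gentle filter leaves drift that raises σ, so we need the extra trials.
4. Test deviant minus standard between phases, then repeat with preceding run lengths matched, because local repetition could explain a difference.
5. Prespecify the five-tone rule as a sensitivity analysis. Support for two tones comes from one human paradigm, so compare effect sizes and confidence intervals in our dogs. A similar but less precise strict estimate suggests low power.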